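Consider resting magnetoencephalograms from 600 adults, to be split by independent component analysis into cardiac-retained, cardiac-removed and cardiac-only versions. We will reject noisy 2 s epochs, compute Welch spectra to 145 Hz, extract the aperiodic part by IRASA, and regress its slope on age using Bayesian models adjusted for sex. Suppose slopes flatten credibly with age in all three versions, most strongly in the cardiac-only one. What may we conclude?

The heartbeat produces a magnetic field that reaches the MEG sensors, and its sharp, recurring waveform spreads power over a broad frequency range. Changes in that waveform with age can therefore alter a spectral slope without any change in the cortex.

One concern is that IRASA itself creates the result. Its resampling draws on frequencies beyond the nominal fitting range, so filter edges, spectral knees and broad peaks can bias the slope. However, a bias common to all participants would mostly shift the intercept of the age regression. To manufacture the trend, it would have to vary systematically with age and do so in signals as different as cardiac components and cleaned MEG. Age-related changes in alpha or beta peaks could contribute a little, but resampling suppresses such peaks, and they are a poor explanation for the strongest effect appearing in the cardiac-only data. Provided the resampled range stays within the recording passband, the algorithm is more likely to affect the exact values than the direction.

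A second concern is incomplete separation. Neural leakage into the cardiac components would have to be substantial to explain their stronger effect, which is unlikely for components with clear heartbeat time courses. Residual cardiac activity in the cleaned data is more plausible, and it limits how confidently the remaining effect can be assigned to the brain.

The supported conclusion is that aperiodic slopes flatten with age, and that cardiac activity recorded by MEG carries a pronounced version of this association. Flattening in uncleaned MEG therefore cannot be read as purely neural. Its persistence after cardiac removal is consistent with an additional neural contribution, although it does not prove one or establish a change in excitation and inhibition. The three coefficients also do not give the cardiac share of the effect, because slopes of mixed signals do not add.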